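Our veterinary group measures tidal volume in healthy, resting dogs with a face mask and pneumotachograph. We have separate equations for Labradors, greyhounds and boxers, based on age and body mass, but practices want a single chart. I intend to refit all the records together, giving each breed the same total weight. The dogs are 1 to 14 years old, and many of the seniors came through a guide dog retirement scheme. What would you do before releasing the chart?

Plot the combined prediction against all three breed predictions across your ages and body masses, and mark wherever it leaves their range. Equal total weights do not balance breeds at each age. If your seniors are mostly Labradors, the fit can treat a breed difference as aging, and the old equations do not bound a refitted one.

Human spirometry offers a warning. At average height, the pooled GLI 2023 reference predicts a larger forced vital capacity than even the highest 2012 group, Europeans, beyond about 78 in women and 91 in men. Switching lowers percent predicted there. Changing group composition is the likely but unconfirmed cause, and you will need to check whether dogs show anything similar.

1. In each age band, multiply each breed's statistical weight by its count and divide by the total across breeds. Look for trends in these shares.
2. Compare the curves' yearly decline, 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume.
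3. Rescore each dog as old percent predicted × old prediction / new prediction.
4. Repeat using a simple average of the breed predictions, which must stay within their range, and report any disagreement.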